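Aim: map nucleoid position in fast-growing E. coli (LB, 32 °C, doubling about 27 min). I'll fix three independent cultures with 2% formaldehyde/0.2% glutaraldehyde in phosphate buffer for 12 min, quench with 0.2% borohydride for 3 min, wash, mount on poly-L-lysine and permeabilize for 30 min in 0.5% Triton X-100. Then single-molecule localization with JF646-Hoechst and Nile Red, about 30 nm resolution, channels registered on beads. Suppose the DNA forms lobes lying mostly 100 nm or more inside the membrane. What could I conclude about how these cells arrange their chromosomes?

JF646-Hoechst reports accessible double-stranded DNA, while Nile Red reports hydrophobic surroundings. Both are small enough to enter these permeabilized cells. If DNA filled the cytoplasm, localizations should extend to the envelope, and poor penetration would favour the periphery rather than leave it empty. Sparse loops, however, could go undetected.

Fixation could create a gap by contracting the nucleoid. To turn a cell-filling nucleoid into this pattern, it would need to shrink by roughly 20% in width, or about a third in cross-sectional area. Formaldehyde with glutaraldehyde crosslinks the surrounding protein quickly relative to a 27 minute cycle, before detergent is added. Shifts of tens of nanometres are plausible, but wholesale creation of the pattern is unlikely, particularly as living, fast-growing E. coli also have lobed nucleoids bordered by ribosome-rich cytoplasm.

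The membrane reference is also imperfect, because Triton extracts inner membrane lipids and Nile Red may then mainly mark the outer membrane. That would inflate the gap by roughly 20–30 nm, which matters for the exact distance but cannot explain 100 nm. Bead registration should leave a smaller error.

The reasonable conclusion is that these cells keep most of their chromosomal DNA in lobes set back from the envelope, consistent with replicating, segregating nucleoids surrounded by ribosomes. Distances should be reported as fixed-cell measurements to the Nile Red outline. The images would not exclude thin or transient DNA contacts with the membrane, or identify the forces that position the lobes.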